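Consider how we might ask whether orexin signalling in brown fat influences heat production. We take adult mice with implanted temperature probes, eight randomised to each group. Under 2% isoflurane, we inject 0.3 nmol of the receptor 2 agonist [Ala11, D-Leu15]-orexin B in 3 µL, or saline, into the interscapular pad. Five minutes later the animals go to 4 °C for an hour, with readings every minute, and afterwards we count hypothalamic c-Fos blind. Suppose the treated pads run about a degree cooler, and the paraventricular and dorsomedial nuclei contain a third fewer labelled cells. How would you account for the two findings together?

The direction of the c-Fos change is the useful clue. If the agonist only suppressed the fat cells or altered local blood flow, you would expect the hypothalamus to respond to the cold as strongly as before, or more so. Fewer labelled cells alongside a cooler pad suggests that the central response itself has been turned down.

Could the peptide have reached the brain and done that directly? Your dose is under a microgram, and orexin B peptides are cleared quickly and cross the blood-brain barrier poorly, so very little should arrive. Receptor 2 is also excitatory, and central orexin generally increases arousal, thermogenesis and c-Fos. Leakage would need both unexpectedly efficient delivery and a reversal of the usual effect, which makes it unlikely.

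Isoflurane also deserves a thought, since it suppresses thermogenesis and the mice enter the cold only five minutes later. But both groups receive it, and it clears quickly. To explain the difference, the agonist would have to delay recovery, whereas orexin tends to hasten it.

I would therefore read this as a local action in the pad, most likely relayed by its sensory nerves, which dampens cold-evoked paraventricular and dorsomedial activity and so reduces sympathetic drive and heat production. The data don't establish whether the receptor sits on the nerve endings or on neighbouring cells, and pad temperature is an indirect measure of heat output. Selective sensory denervation of the pad is the decisive next experiment, and should abolish both effects.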